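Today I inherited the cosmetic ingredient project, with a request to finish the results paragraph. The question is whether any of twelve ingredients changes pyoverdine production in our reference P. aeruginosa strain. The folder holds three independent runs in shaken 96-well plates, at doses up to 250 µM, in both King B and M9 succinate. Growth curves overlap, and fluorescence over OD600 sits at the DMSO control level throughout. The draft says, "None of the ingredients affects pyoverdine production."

Can I stand behind that sentence? The agreement between media is reassuring, until I notice that every culture grew in a well. If oxygen was already limiting pigment in the controls, even strong inhibition could have slipped past. More plates won't settle it, so I need flasks.

I'll use 5 mL of M9 succinate in 50 mL Erlenmeyers at 180 rpm. Nothing in these data lets me shortlist, so all twelve go in at 250 µM. With DMSO controls and three biological replicates, that makes 39 flasks. Parallel plates will get the same inocula, medium, DMSO level and temperature, plus their own controls.

I'll match sampling phases from growth curves, subtract ingredient-only blanks and normalize to OD600. Then I want treated/control ratios with confidence intervals for each vessel, and a direct comparison of the controls.

If both formats exclude a meaningful change, I'll say so and list the conditions. If they split, I'll report both and run doses in the responsive one. I couldn't blame oxygen without varying flask fill, since that explanation is unproven. Meanwhile, I'm adding "in microplate cultures" to the draft.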